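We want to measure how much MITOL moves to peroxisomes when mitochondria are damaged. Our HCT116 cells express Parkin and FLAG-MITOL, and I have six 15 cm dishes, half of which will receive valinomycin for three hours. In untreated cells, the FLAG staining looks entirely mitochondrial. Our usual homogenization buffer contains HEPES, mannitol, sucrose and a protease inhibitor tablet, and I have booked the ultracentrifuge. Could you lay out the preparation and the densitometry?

The most important change is to your buffer. Tagged MITOL can detach substantially during detergent-free homogenization, even though it crosses the membrane four times. Your usual preparation could therefore give a cytosolic band even from untreated cells and undercount the mitochondrial protein. The ATPase p97/VCP, which extracts MITOL from damaged mitochondria, may go on working in the lysate, and your tablet would not stop it.

1. Supplement the lysis buffer with the p97 inhibitor NMS-873. Begin at 10 µM, a dose borrowed from work on intact cells. Keep it out of the dishes, where it would block the relocation you want to measure.
2. Split the cells from each condition in two. Homogenize one half with inhibitor and the other with vehicle, working fast on ice.
3. Clear the nuclei, then collect a mitochondria-rich pellet, P1, at 3,000 × g.
4. Centrifuge the remaining liquid at 100,000 × g. Save both the peroxisome-rich pellet, P2, and the supernatant, S.
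5. Blot equal cell equivalents of input, P1, P2 and S for FLAG, TOM20, PMP70 and LDH. Expect some peroxisomal PMP70 in P1, but hardly any mitochondrial TOM20 in P2. LDH marks the cytosol.
6. Verify that the three FLAG signals add up to the input, and calculate the released share as S/(P1 + P2 + S).
7. Separately, compare P2/(P1 + P2) with and without valinomycin. This ratio omits soluble protein and describes enriched fractions, so it is not the exact percentage on peroxisomes.

If NMS-873 reduces the released share, MITOL was probably escaping after lysis. Otherwise, try other concentrations and test whether release increases when the homogenate waits before spinning. These controls matter because neither the mechanism nor the drug's benefit independent of the spins is proven. Finally, confirm the move by imaging intact cells, preferably with MITOL tagged at its own locus.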